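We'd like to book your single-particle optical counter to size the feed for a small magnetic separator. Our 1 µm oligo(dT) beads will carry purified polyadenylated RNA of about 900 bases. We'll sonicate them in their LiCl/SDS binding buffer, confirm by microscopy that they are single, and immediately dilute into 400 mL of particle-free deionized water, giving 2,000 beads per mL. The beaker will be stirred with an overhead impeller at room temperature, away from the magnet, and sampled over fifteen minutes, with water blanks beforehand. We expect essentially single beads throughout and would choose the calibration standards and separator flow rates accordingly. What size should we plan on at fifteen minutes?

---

Your beads leave the binding buffer as confirmed singles, so the question is whether anything after dilution joins them or selectively removes them. RNA could in principle bridge two beads, but they would have to meet first. At 2,000 per mL, Brownian collisions would involve only a few beads in a hundred thousand over fifteen minutes, and ordinary stirring should leave the fraction well below one percent. Deionized water also strengthens the repulsion between their negatively charged surfaces, even as the SDS is diluted away. Away from the magnet, superparamagnetic beads should have no appreciable magnetic attraction.

The RNA may well go elsewhere. Low salt destabilizes the pairing between poly(A) and oligo(dT), so I would expect some, perhaps much, to come off. That would matter if you later wanted to recover RNA, but it barely affects sizing. A 900-base RNA adds little scattering to a micron bead, and free molecules are far below the counter's detection limit.

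Settling is on the order of a millimetre or less in this time and is easily overcome by the impeller. Any sticking to the beaker would lower the count without appreciably shifting the size. This concentration should be low enough for coincidence to be minor on a typical liquid counter, and your water blanks will establish the background. The instrument may report a somewhat different optical diameter because iron oxide beads scatter differently from latex standards, but that offset would be present from the first sample and would not mean growth.

I am confident you can plan on essentially single beads of about 1 µm at fifteen minutes. Go ahead with standards bracketing that size, and base the separator flow rates on individual beads.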